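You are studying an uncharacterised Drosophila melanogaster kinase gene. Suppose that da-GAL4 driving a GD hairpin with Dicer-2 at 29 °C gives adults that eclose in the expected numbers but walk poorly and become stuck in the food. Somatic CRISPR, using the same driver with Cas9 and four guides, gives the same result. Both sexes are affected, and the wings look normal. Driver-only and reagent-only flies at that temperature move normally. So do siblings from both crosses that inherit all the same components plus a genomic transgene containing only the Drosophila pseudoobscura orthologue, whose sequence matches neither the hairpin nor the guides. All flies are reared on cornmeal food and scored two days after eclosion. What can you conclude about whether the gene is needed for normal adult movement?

You have two ways of disabling the gene, one acting on the RNA and the other on the DNA, and they produce the same walking defect. A long GD hairpin with Dicer-2 can silence unintended targets, and four guides can cut in unintended places, but the two methods are unlikely to hit the same wrong gene.

They do share the driver and the warm rearing temperature, either of which might make flies sluggish. The driver-only and reagent-only flies at 29 °C argue against that. Those controls leave one gap, since they don't actually express the hairpin or Cas9, and widespread expression or DNA cutting could itself be harmful.

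The rescued siblings close that gap. They carry the same active components, should undergo the same silencing or cutting, and share food, temperature and much of their genetic background with the affected flies. What they have in addition is an orthologue that escapes both reagents. A genomic transgene adds no UAS sites to compete for GAL4, so weakened reagent expression is an implausible explanation. Because it contains only that gene, rescue of a damaged neighbour is equally unconvincing.

Sticky food might trap flies with malformed wings, but the wings look normal, the flies also walk poorly, and their siblings cope with the same food. Normal eclosion numbers argue against your seeing only a few unusual survivors, and scoring everyone at two days removes age as an explanation.

I would conclude that the gene is needed for normal adult movement under these conditions, and that the pseudoobscura orthologue can supply that function. I am very confident of this, and you need no further control to say it. Keep the claim at that level, because da-GAL4 acts broadly and throughout development. The results do not tell you whether the requirement lies in neurons, muscle or elsewhere, whether it arises during development or in the adult, or whether it depends on kinase activity.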